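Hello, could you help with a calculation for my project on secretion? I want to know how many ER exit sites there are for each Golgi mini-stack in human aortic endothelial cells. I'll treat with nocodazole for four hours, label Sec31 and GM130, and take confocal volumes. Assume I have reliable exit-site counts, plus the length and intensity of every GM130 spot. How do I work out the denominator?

Start by calling your result "exit sites per Golgi object." Nocodazole can leave endothelial mini-stacks in pairs, which would shrink your denominator and inflate the ratio. This is known from umbilical vein cells treated for longer, the true fraction is uncertain, and different labs get different results. You therefore need your own check.

Plot raw lengths against integrated GM130 intensity, with beads as a guide to blur. A group at roughly twice the length and signal suggests pairs, but verify some by super-resolution or electron microscopy. A narrow group verified as singles needs no adjustment.

If pairs are real, try scoring each object as max(1, round(L/l)) stacks, where L is its length and l is your calibrated single-stack length, initially about 0.6 μm. Divide exit sites by the summed scores. This count is unproven, so vary l and the threshold, and report the pair fraction you find.

If the sizes form a continuum, or you can't verify pairs, keep the per-object ratio or count resolved stacks directly.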